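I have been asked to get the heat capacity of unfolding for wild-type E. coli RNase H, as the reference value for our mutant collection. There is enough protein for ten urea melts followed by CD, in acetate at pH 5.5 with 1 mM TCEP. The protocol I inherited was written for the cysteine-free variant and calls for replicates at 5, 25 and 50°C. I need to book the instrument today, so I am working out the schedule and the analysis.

Above all, I must fit only temperatures where this construct follows the two-state curve. Below 15°C, the wild type's apparent ΔG levels off when it should fall, even with TCEP and overnight equilibration. The effect depends on one cysteine, so success with the variant is no reassurance. The inherited schedule could put ΔCp about a quarter too low, and I would never notice, because three parameters fit three temperatures exactly.

1. I will run duplicates at 15, 25, 35, 42 and 50°C, provided the protein stays soluble and gives native baselines.

2. Cold samples will equilibrate at least overnight. If warm ones aggregate, I will shorten their incubation and confirm that midpoints from different incubation times agree within about 0.1 M.

3. I will fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin. Ts is the temperature of maximum stability, and ΔHs is the unfolding enthalpy there.

4. To check my cutoff, I will refit without the coldest melts and compare them with the extrapolation. Any cold range that deviates systematically beyond replicate and prediction uncertainty gets excluded and reported. If a plateau is responsible, ΔCp should climb and then settle as I raise the cutoff.

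5. I will leave out the thermal melting temperature. It counts as a ΔG = 0 point only when unfolding is reversible, say with 80% of the CD signal recovered, and the wild type fails that requirement at pH 5.5.

6. For uncertainty, I will bootstrap replicates within each temperature and refit. That cannot expose a wrong model, so I will also inspect residuals and report how ΔCp depends on the cutoff.

My write-up should not call the plateau extra stability. It is attributed to a departure from two-state behavior, but the mechanism is unknown. Each mutant will need its own cold test, and I will keep any cold points that follow the curve.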